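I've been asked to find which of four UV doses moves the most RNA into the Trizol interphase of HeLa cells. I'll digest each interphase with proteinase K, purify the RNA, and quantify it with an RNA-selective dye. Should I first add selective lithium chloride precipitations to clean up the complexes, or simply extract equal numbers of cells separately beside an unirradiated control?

I'll be comparing a recovered fraction against a blank from another tube. That goes wrong when something unwanted adds to the signal and the blank contains less of it. In searches for RNA-binding proteins, free protein does just this: more reaches the interphase after UV, so enrichment overstates binding. Those searches need isotope-labeled cells pooled before extraction, and an RNase-dependent gel shift.

Extra free protein will presumably collect in my irradiated tubes too. To change my answer, though, it would have to register in the measurement. I'm digesting the protein away and measuring purified RNA, so it can't reorder the doses, and removing it earlier would only add handling.

I'll take the simple route, extract each sample separately, and compare RNA recovered per million cells.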